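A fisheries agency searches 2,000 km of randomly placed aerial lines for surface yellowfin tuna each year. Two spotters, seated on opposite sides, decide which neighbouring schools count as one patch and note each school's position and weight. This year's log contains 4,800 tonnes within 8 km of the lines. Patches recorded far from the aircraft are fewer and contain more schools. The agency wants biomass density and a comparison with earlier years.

**Question 1. What should be checked before correcting for missed patches, and why?**

Check whether any fish are lost with distance. Spotters may enter a patch spanning the line as two sightings but a distant one as a single sighting. A detection function mistakes this for missed patches, even with a size covariate. It inflates the estimate by the biomass-weighted mean of 1/p, so a false detection probability p of 0.8 adds a quarter.

Using school positions, plot **total schools and total biomass** in equal-width distance bands, pooled and by year, beside sighting counts and mean schools per sighting. Regrouping cannot change the totals, so they decide the matter. Bootstrap transects to test whether noise or a few huge patches could disguise a fall.

**Question 2. Suppose both totals are flat to 8 km. What is the density?**

Use a strip transect with half-width w = 8 km and effort L = 2,000 km:

D = ΣB/(2wL) = 4,800/(2 × 8 × 2,000) = 0.15 tonnes per square kilometre.

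Resample transects for an interval and verify that narrower strips give similar values. Including whole patches that cross the edge is acceptable for a consistent index but overstates absolute density. Had totals fallen, you would narrow the strip or fit a detection function to individual schools, with school biomass as a covariate.

**Question 3. How can years be compared fairly?**

Calibrate spotters using their independent estimates of the same schools and their sighting counts within flights. Fit two log-link models: gamma for biomass per sighting, and Tweedie for counts, with log effort and log observer efficiency as offsets. Select among temperature, wind, haze, swell and cloud by AIC, inspect simulated residuals, and use random space-time interactions for sparse strata. Multiply the predictions at common conditions and sum with area weights, carrying through uncertainty from both models.

The result is a relative index unless surface availability and sighting probability are known, because uniform detection need not be complete.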